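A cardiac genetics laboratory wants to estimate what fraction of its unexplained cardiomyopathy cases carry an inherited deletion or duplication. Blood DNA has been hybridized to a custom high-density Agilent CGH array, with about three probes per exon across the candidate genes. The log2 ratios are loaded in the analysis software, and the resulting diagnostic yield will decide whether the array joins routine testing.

Most people would first raise the ADM-2 threshold from 6 to 8 to keep false calls out of the yield. That can discard about half the real variants while barely improving precision.

The reason follows from the signal. One copy instead of two gives log2(1/2) = −1, and three give log2(3/2) = +0.58. The score is roughly |mean log2 ratio| × √(probe count) / noise. At noise 0.15, a three-probe duplication therefore scores about 6.7, while an artifact of 0.32 across fifty probes scores about 15. Length compensates for shallowness, but the artifact's individual probes seldom approach a full copy change. Filter on those instead:

1. Aim for a derivative log ratio spread of 0.2 or less, and repeat arrays at 0.3 or more.
2. Run ADM-2 at 6, with centralization and GC correction on and Fuzzy Zero off. Keep intervals with at least two probes and an absolute mean above 0.3.
3. Require at least a third of the probes to reach +0.5 for gains or −0.8 for losses, and at least two in a three-probe call. This is the decisive filter.
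4. Have two readers inspect every profile, including uncalled targets, grading candidates as likely, possible or unlikely against flanking probes and noise.
5. Confirm variants independently, for example by qPCR, before counting them. Even convincing calls can fail, especially near centromeres.
6. Replicate some samples, since single runs may miss a fifth to a half of calls and understate the yield.

These cutoffs have little independent validation. Before fixing them, count the confirmed and refuted calls each setting retains in your data, including small known variants, because large controls pass everything. Relax the cutoffs if true ratios are compressed, and never apply them to mosaic or tumour samples, where real shifts are shallow.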